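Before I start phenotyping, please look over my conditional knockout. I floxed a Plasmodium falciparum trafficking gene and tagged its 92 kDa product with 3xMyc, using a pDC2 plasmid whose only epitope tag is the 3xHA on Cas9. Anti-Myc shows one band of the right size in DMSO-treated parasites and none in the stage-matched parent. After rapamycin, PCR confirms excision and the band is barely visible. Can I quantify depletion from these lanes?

Yes, those lanes are sufficient. Leftover 3xHA-Cas9 can confuse a target of this size when the blot is probed with anti-HA, because a presumed fragment runs near 95 kDa. You probed for Myc, which your Cas9 lacks, so the parent is the right negative control.

Use an unsaturated exposure, subtract local background, and normalise each band to a loading control. Percentage depletion is 100 × (1 − rapamycin signal / DMSO signal). Repeat this across independent treatments and carry on with your phenotyping.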